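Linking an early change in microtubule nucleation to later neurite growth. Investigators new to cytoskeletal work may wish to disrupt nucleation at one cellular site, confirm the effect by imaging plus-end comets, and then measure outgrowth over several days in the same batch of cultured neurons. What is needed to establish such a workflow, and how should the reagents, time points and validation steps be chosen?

I would electroporate before plating, using a site-specific dominant-negative for early readouts and a parallel knockout for multi-day growth, then split the batch into sister dishes for comets, staining and outgrowth, so imaging damage cannot affect growth. You need a heated spinning-disc or sensitive widefield microscope with a 60x or 100x oil objective.

1. Choose the perturbation. The Golgi-targeting region of AKAP9 displaces the endogenous scaffold from the Golgi, while the PACT domain is an option for centrosomes. Use the tag alone as the control, and titrate the DNA. In adult rat sensory neurons, the Golgi fragment suits readouts at 24 to 36 hours but compromises longer survival, so measure outgrowth with fluorescently marked AKAP9 CRISPR against a non-targeting guide. Check survival with other fragments or neurons.
2. Co-express a little fluorescent EB3 in another colour. Choose dim cells, since excess coats microtubules and alters dynamics.
3. At about 24 hours, stain to confirm displacement and check organelle integrity. Check knockout depletion at 48 hours.
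4. At 24 to 36 hours, image every one to two seconds for two minutes, in 15 to 20 cells per condition. Count comets emerging from the marked site, with another site and comet speed as specificity controls.
5. Confirm with regrowth after nocodazole washout, because comets also arise from rescued microtubules.
6. Fix sister dishes on days one, two and four, stain for βIII-tubulin, and measure length, branching and survival blind in at least three preparations.

Pilot the timing first, checking that nucleation falls before growth changes and that expression lasts. Knockout acts throughout the cell, so site specificity rests on the short fragment experiments. Confirm the result by knockdown with rescue, allowing three to four days before replating. Gridded dishes let you relate both measurements in individual neurons.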